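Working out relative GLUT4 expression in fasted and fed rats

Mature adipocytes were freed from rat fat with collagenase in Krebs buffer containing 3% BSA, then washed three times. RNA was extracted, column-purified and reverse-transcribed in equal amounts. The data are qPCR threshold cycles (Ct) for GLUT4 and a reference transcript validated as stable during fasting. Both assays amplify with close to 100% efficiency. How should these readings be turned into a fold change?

Start from what generates the signal. Each cycle doubles the product, so the starting amount of a transcript is proportional to 2^(−Ct). That amount is also proportional to expression multiplied by the cellular material supplied. Dividing target by reference cancels the amount supplied, provided that the reference comes only from the cells.

That condition can fail when adipocytes isolated this way are used for western blots. BSA survives washing and joins the total protein denominator. If its share is f, normalized expression shrinks to (1 − f) times the true value, which is why cells lysed directly for blotting should be isolated without BSA.

Here the measurement is made on purified RNA, and the denominator is a rat transcript. Albumin protein is not a template and contributes to neither signal, so the ordinary calculation holds.

For each rat, calculate ΔCt = Ct(GLUT4) − Ct(reference). Subtract the fed group's mean ΔCt from the fasted group's to obtain ΔΔCt, and report 2^(−ΔΔCt). Run the statistics on the ΔCt values, and keep the isolation as it is.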